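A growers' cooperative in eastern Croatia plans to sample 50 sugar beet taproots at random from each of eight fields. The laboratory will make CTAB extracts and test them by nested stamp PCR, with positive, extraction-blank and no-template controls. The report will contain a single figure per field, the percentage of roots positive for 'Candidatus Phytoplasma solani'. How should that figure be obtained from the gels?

Start from what generates each observation. A root supplies an extract, the extract supplies a stamp reaction, and the reaction is scored for a band of the expected size. With valid controls, k positive roots out of n tested give a detected prevalence of 100 × k/n percent. For example, 15 positives among 50 would be 30%.

Strain typing would add another stage to that chain, and beets from this region are often lost there. Standard nested tuf PCR produces a weak band or none for almost half of stamp-positive sugar beets, which then need fusAF1/tufBR1 and fusAF2/tufBR1 in succession to obtain a type.

The cooperative's figure, however, contains no tuf result. The numerator comes from stamp, and the denominator is the number of roots tested. A root would count the same whether or not its tuf gene could be amplified, so recovering tuf products would alter neither number. Run the stamp assay as planned, check the controls, and report each field's percentage with a binomial confidence interval.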